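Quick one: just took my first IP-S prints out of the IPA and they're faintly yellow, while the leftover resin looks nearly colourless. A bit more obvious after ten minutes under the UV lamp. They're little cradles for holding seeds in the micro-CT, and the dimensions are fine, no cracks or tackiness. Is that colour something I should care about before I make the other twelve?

No, a faint yellow tint is normal for cured IP-S, so go ahead and make the other twelve. The colour most likely comes from the photoinitiator and the products it forms on exposure, which is why the unused resin looks paler and the UV lamp deepens it. It won't affect the scans, since X-ray attenuation depends on density and elemental composition, and those are essentially unchanged.

For the rest of the batch, I'd do the following:

1. Keep the same print settings and development, since the dimensions are right and the surfaces are dry and intact.
2. Give them all the same ten minutes of UV so they match. You could skip it for solid-written parts, but keep it if you use shell and scaffold mode, where it cures the liquid left inside.
3. Let them dry fully, ideally overnight, before loading the seeds, so that evaporating solvent doesn't cause slight movement during a scan.

If you have scanner time, try one cradle with a seed in it first. The polymer and seed can have similar grey values, which makes them awkward to separate where they touch. If that happens, a sliver of low-density foam between them makes segmentation much easier. The cradles may yellow a little more with age or repeated scans, and that's harmless too.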